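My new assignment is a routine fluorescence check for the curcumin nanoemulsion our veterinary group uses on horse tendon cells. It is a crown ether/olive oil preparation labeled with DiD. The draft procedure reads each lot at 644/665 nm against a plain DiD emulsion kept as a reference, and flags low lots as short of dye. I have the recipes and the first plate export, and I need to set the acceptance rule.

A quick pass/fail rule would reject correctly made lots as underlabeled. Curcumin reduces DiD's signal in these droplets, so I should expect a low reading even when the right amount of dye went in. Its absorption lies over 200 nm away, but the two molecules still occupy the same cramped oil layer. Nobody has pinned down the mechanism.

I need to separate that effect from manufacturing error. I will make several independent pairs differing only in curcumin, with oil, cosolvent and processing held constant. An oilier reference would brighten DiD and confuse matters further. I will include DiR pairs too, as curcumin seems to leave that near relative alone, although the evidence is slight.

After resuspension, I will read triplicates at fixed gain, halving the concentration with water down to 1:16 and using 750/780 nm for DiR. Each dilution gives R = (loaded − blank)/(drug-free − blank). A plain reference is acceptable only for a dye whose R stays within batch scatter of 1. If we keep DiD, I should plan on a curcumin-loaded standard.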